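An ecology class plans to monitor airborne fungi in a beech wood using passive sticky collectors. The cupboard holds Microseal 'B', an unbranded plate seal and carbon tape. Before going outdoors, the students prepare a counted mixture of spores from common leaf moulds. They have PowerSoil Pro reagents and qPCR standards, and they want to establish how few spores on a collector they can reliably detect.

**What should go into the extraction tube?**

The collector itself should go in. Transferring spores into ethanol or acetone and evaporating it seems tidier, but even heavy loads may then go undetected. Loosely loop a 3 × 1 cm strip so that beads can strike the glue, and add 800 µL of lysis buffer. Give it two sets of three 45-second beatings at 4.5 m/s, with 15-second rests and ice after each set. Purify into about 36 µL.

**Which material suits this treatment?**

Microseal 'B' is suitable because its adhesive withstands the beads. Carbon tape's adhesive breaks into clumps and can yield no signal. The unbranded seal would need spiking, beating and inspecting first.

**How do the students find their limit?**

They let tenfold dilutions dry on replicate strips overnight, then process these with equivalent liquid aliquots, bare strips and reagent blanks. Recovery is strip copies over aliquot copies and should be around one. Their limit is the smallest load that amplifies consistently. Existing evidence is too sparse to supply a limit they could simply borrow.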